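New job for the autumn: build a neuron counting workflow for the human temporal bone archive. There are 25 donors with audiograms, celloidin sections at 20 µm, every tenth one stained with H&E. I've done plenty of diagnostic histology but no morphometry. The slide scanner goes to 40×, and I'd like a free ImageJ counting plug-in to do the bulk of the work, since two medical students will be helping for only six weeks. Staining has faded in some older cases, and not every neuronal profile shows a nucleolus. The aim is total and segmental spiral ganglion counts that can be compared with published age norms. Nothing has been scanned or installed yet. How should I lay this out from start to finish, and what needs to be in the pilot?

I'd have the students count manually with Fiji's Cell Counter, because automatic plug-ins struggle with faded H&E and satellite cells.

1. Choose your norms first (such as Makary 2011) and copy their counting rule, correction factor and four segment boundaries.
2. Before the students arrive, pilot three cases, including the most faded. Check that 40× z-stacks at 2 µm steps resolve nucleoli. Otherwise, count at the microscope or stain spare sections.
3. Time the pilot and test any automation against it. If you try the ITCN plug-in, install the UC Santa Barbara version and tune its threshold against your hand counts. The ImageJ website's version appears to lack that setting and can overcount.
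4. Train both students to agree within 10%.
5. Reconstruct Rosenthal's canal and count every stained section, blind to age and audiogram. Under a nucleolar rule, skip profiles without one. Double-count 10% of sections.
6. Multiply segment counts by ten and the correction factor, then sum for totals.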